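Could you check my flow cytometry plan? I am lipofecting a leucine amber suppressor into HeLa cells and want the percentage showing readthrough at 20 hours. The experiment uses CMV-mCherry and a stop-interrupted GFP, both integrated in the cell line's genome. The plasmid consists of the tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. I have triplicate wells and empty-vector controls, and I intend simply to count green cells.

Go ahead with that count. A strong Pol II cassette can reduce the number of cells showing suppressor activity when it sits on the same transfected plasmid as the Pol III gene. Your CMV cassette is chromosomal and your plasmid has no Pol II unit, so that concern does not apply.

Gate live single cells, set the GFP threshold with the empty-vector wells, and calculate the positive percentage in each replicate. Subtract the control percentage and report the mean and spread as readthrough frequency under your transfection conditions.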